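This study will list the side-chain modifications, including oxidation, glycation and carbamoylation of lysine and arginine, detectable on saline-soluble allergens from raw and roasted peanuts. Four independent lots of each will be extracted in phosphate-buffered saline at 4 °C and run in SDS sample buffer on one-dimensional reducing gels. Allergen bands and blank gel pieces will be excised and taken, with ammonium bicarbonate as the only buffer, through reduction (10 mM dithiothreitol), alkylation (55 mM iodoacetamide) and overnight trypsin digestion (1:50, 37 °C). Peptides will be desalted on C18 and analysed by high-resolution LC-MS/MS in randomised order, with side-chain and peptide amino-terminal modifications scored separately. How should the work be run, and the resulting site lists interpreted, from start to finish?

The instrument sees mass shifts and fragment positions, with no record of when a modification formed. Carbamoylation, at +43.006 Da, could therefore in principle arise during digestion. That needs cyanate, however, and its usual source, urea, is absent. Ammonium bicarbonate yields negligible cyanate at 37 °C, while its reversible carbon dioxide adducts are lost on acidification.

Your scoring also tests this directly. Cyanate in the digest would favour the newly exposed peptide amino termini, and could label C-terminal lysines after cleavage. Pre-existing carbamoyl-lysine blocks trypsin, so it should appear internally at missed cleavages. If the proteins carried none, I would expect essentially no confident sites.

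Mistaken identity deserves more attention. Acetylation with a mispicked carbon-13 peak lies only about 0.008 Da from carbamoylation. Iodoacetamide can add 57.021 Da to lysine, and this plus a nearby deamidation exactly matches carboxymethyl-lysine at +58.005 Da. These could corrupt individual assignments, but isotope inspection and fragments bracketing the residue should resolve most.

Oxidation is the modification that handling really will produce, particularly on methionine during electrophoresis and digestion. Protein-free gel blanks reveal contamination and carryover but cannot measure this background.

I would run the study as planned, processing raw and roasted lots together, keeping sample heating mild, and alkylating briefly in the dark before washing out the reagent. Search with three or four missed cleavages, include overalkylation and deamidation, and control false discoveries among modified peptides specifically. Accept well-localised internal carbamoyl-lysines, with quiet peptide amino termini, as present before digestion, and inspect the chemically less likely arginine assignments individually. Report oxidation as detected, with its origin uncertain. Attribute a change to roasting only when normalised intensities differ consistently across lots. The lists describe saline-soluble protein in the excised bands, so absence from them says little about insoluble or cross-linked roasted material.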